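Within milliseconds of meeting its partner, I read, a flavoprotein's radical can lose some absorbance, possibly through shielding of the flavin. Anyone fitting the mixture with spectra of the isolated proteins then undercounts the radical, since concentrations are all that the fit can change.

My other reading concerned protein unfolding. Stabilise a loose helix outside the core, and a fit allowing only folded and unfolded states can exaggerate the gain in overall stability, probably because separate transitions blend into one curve. Both analyses lock in an assumption, and its error comes out in the answer.

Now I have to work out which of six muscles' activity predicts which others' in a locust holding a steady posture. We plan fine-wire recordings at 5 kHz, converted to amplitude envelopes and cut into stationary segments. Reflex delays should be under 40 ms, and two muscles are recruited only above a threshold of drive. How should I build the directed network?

An autoregressive measure such as partial directed coherence (PDC) would lock in proportional responses, my equivalent of unchanging spectra or two states. Thresholds violate that. The weights between muscles would have to take up the error, and I might announce coordination that isn't there. The protein workers can turn to another instrument, whereas I need another analysis of the same traces.

In simulations, a few nonlinear couplings can make PDC invent links across the network, probably by using channels as proxies, and phase-shuffled surrogates need not remove them. Results vary among labs, and for locust muscle I can only suspect it.

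So I'll compare PDC with the nonlinear measure PMIME (partial mutual information on mixed embedding), downsampling the envelopes so that a manageable number of lags spans 40 ms while still resolving the reflex delays. A much denser, conflicting PDC network will put all its edges in doubt. I'll check both on about 100 realisations each of known linear, thresholded and band-limited networks, matched to our lengths and spectra. PMIME can fail if coupling occupies just one band, such as a tremor rhythm, so anything both nonlinear and frequency-specific goes down as unresolved.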